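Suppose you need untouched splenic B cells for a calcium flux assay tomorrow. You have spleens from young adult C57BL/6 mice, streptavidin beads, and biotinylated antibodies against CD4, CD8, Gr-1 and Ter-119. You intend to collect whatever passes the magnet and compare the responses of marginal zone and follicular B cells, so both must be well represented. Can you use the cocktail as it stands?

Whenever you isolate by depletion, ask whether any antibody binds the cells you want. There is a setting in which the CD4 antibody would fail that test, and that is rat spleen. Most rat marginal zone B cells carry surface CD4, nearly half about as brightly as CD4 T cells. From that staining, you would expect the magnet to take half or more of them while letting follicular cells through. With rats, you would leave out CD4 and remove T cells through CD3 or TCRαβ.

But look at our animals. They are C57BL/6 mice, and mouse marginal zone B cells are CD4-negative. The antibody has no target on either of the subsets we want, so there is no reason to replace it.

Go ahead with the cocktail as written. Label the suspension, add the beads, apply the magnet and collect the unbound fraction. Check purity and recovery as you would after any separation, then load your calcium dye and compare the two subsets.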